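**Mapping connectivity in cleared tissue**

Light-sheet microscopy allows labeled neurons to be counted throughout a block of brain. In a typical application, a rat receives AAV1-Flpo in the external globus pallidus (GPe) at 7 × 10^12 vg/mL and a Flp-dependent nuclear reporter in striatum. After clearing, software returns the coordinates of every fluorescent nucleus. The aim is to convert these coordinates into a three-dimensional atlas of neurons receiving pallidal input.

An atlas drawn straight from these coordinates would count as recipients any neurons that acquired AAV1 through their own axons in GPe. Discarding the data because that projection is massive would also be hasty, since this preparation appears to label predominantly by anterograde transsynaptic spread. Reports from different laboratories conflict, so establish direction in your own material.

Use a feature on which the routes differ. Pallidal boutons are about five times denser in matrix than in striosomes, but neurons projecting to GPe show no such preference. Prepare reference brains with anterogradely labeled, VGAT-positive GPe boutons, and others with FluoroGold in GPe, sectioning them if clearing compromises the signal. Segment striosomes by mu-opioid receptor staining and pair each with an equal volume of adjacent matrix inside the reporter's spread. Calculate matrix/(matrix + striosome) for each animal.

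Nuclei distributed like FluoroGold suggest retrograde uptake. A pronounced shift toward the boutons supports an atlas of putative recipients, provided that a constitutive reporter with the same capsid can label striosomes.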